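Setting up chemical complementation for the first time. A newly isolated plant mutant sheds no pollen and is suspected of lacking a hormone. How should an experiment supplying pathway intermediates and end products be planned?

Start with the end product, then work backwards, since compounds after the block should rescue and those before it should not. I'd try jasmonate first, or gibberellin if the plants are dark green dwarfs.

- Dip young bud clusters daily for a week in 500 µM methyl jasmonate or 10 to 100 µM GA3, with 0.05% Tween 20.
- Use about six plants per treatment, including vehicle controls, wild type and ideally a known deficient mutant. Keep methyl jasmonate plants separate because it is volatile.
- Mark treated buds and score pollen release and seed set.
- If jasmonate works, test linolenic acid and OPDA.

Failure can mean poor uptake or defective signaling, so confirm by measuring hormone levels in untreated buds. In Arabidopsis, applied jasmonic acid can rescue poorly and the active hormone JA-Ile hardly at all, so trust a negative only if the same treatment rescues a known deficient mutant. Cross with wild-type pollen now to secure the line.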